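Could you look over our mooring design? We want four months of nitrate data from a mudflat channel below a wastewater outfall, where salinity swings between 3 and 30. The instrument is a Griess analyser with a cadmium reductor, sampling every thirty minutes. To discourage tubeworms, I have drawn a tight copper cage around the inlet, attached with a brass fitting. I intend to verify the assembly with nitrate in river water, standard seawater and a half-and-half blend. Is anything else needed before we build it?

Build the whole inlet from plastic, including the cage and fitting. Copper there can take 20–90% off your nitrate values and still leave believable tidal curves.

The likely reason is that estuarine thiols and chloride keep dissolved copper as Cu(I), which catalyses breakdown of the diazonium intermediate needed for colour. That mechanism has not been directly confirmed. Your three test waters may lack the necessary combination, so all could pass. Nor does any copper coating in the reductor prove safety, because the cadmium corrodes preferentially and should keep it metallic.

Here is how I would proceed.

1. Mount a 0.45 µm polyethersulfone filter in a plastic holder, and keep copper alloys and copper paint clear of the water you draw. An open copper cage might interfere less, but there is no established safe distance.
2. Handle the tubeworms with scheduled filter swaps, plus mechanical cleaning if required. Visit often at first to learn how long a filter lasts.
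3. If you still want a biocidal component, collect fresh channel water near salinities 3, 15 and 30. Run replicate portions through that assembly and the plastic one, with your thirty-minute wait. Work out percentage bias as 100 × (candidate/plastic − 1), and reject the component if the shortfall exceeds replicate variation. Adding a Cu(II) salt to a standard will not do, as cadmium systems tolerate that form to roughly millimolar levels.
4. Give any copper component a further challenge using nitrate in artificial seawater with 8 mg/L glutathione, which supplies the thiol. Do not swap in humic acid.
5. Once moored, take bottle samples away from the inlet, timed to match readings at different tidal stages. Watch for the analyser falling further below the bottles as salinity rises. If it does, inspect the hardware for copper, because a constant multiplier will not rescue the record.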